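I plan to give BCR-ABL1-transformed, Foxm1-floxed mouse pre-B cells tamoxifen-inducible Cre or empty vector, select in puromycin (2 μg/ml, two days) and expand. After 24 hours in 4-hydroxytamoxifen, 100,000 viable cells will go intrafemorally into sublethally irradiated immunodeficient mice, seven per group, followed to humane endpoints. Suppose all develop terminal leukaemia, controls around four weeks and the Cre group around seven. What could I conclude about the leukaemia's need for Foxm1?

The tempting reading is that losing Foxm1 slows the leukaemia but that it can ultimately manage without it. That assumes the cells that killed the Cre mice actually lacked Foxm1. Puromycin selects for the vector, though, and says nothing about recombination. A day of 4-hydroxytamoxifen usually leaves some cells with at least one intact allele, and nothing drives further deletion once they are in the mouse.

Would there be enough to matter? Even 1% escape means 1,000 Foxm1-competent cells per femur. If 100,000 control cells grow to roughly a billion in four weeks, they double about every two days. Starting with a hundredfold fewer costs about seven doublings, or two weeks, and a thousandfold fewer costs about three weeks. So a tiny undeleted minority could give your seven-week survival even if every deleted cell stopped growing. Truly null cells growing more slowly could give the same curve.

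I would therefore genotype sorted leukaemic cells from each terminal mouse, quantifying floxed and deleted alleles against a sample of the input, and check Foxm1 protein. If the intact allele has taken over, the disease came from escapers, which argues for a strong requirement. If the cells are deleted and lack the protein, leukaemia can grow without Foxm1.

The delay itself also needs a control, because activated Cre can damage DNA and impair pre-B cells, and the empty-vector group doesn't share that burden. Inducing Cre in equivalent cells without floxed alleles would show how much it contributes.

As planned, you could conclude that Cre activation in these cells delays leukaemia, consistent with Foxm1 supporting it. You could not conclude that Foxm1 is dispensable: these deaths are equally compatible with an absolute need for it, and the terminal genotypes are what will tell you.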